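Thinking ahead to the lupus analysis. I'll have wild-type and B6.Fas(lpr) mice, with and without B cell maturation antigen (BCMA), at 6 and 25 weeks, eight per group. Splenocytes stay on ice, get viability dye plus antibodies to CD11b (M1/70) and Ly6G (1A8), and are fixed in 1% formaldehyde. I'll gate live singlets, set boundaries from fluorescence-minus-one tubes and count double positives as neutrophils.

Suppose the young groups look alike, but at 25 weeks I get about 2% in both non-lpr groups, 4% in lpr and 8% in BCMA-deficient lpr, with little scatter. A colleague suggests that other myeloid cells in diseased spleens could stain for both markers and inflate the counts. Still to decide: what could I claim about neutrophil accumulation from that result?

Your colleague's suggestion turns on what 1A8 binds. CD11b is widespread on myeloid cells, but 1A8 recognises Ly6G, which is essentially restricted to neutrophils in mice. The familiar monocyte contamination comes from Gr-1 antibody, which also binds Ly6C. If neutrophils had not increased, other cells would have to supply half your gate to turn 4% into 8%. A little dim eosinophil staining is unlikely to do that.

Diseased spleens can also contain more autofluorescent or Fc receptor-rich cells. Fluorescence-minus-one tubes from those spleens account for autofluorescence, though not nonspecific antibody binding. However, such binding usually gives a dim shoulder, whereas neutrophils form a distinct bright cluster, and you already exclude dead cells and doublets. Fc block and a look at your existing plots should be sufficient.

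The other consideration is the denominator. A percentage can double because other cells disappear, but that would require total cellularity to halve. Older lpr spleens generally enlarge, so your percentages more likely understate the increase in number. Total splenocyte counts would give you that figure directly.

You could claim that neutrophils accumulate in lpr spleens by 25 weeks, reaching about twice the control frequency, and that BCMA deficiency doubles this again, with no evident effect in young or non-lpr mice. Your two markers support that identification. The result would not tell you whether the neutrophils drive disease or follow it, or whether BCMA acts on them directly.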